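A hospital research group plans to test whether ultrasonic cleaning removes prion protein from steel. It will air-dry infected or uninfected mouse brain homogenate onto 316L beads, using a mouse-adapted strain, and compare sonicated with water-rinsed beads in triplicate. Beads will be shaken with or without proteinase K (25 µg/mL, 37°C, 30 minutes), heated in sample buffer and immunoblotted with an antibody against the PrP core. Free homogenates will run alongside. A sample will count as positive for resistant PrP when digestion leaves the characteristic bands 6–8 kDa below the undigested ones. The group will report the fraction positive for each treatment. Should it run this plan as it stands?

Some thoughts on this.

The scoring rule comes from digestion in suspension, where proteinase K destroys normal PrP and trims the exposed N terminus of the misfolded form. Here the enzyme must act on material dried onto metal, so I wonder whether the same shift will appear.

Some concerns are already covered. Uninfected beads will reveal normal PrP surviving digestion, a core antibody recognizes both full-length and trimmed protein, and free homogenates show that the enzyme works. The dose is ordinary for mouse brain. None of that establishes how bound prion protein digests, however.

Drying and adsorption could shield the N terminus or bury protein in a film, leaving PrP that survives digestion at its original size. Alternatively, trimmed cores could leave the beads and be discarded with the liquid, or a sparse residue could be overdigested. In each case, contaminated steel would score negative. Water-rinsed infected beads would expose a complete failure of the rule, but they might carry enough loose material to give the usual bands while the tightly bound layer left after sonication does not. That would make cleaning look better than it is. Recording only the fraction positive out of three would hide the evidence, even with PrP plainly visible on the blot.

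I would change the endpoint before running this. I can't be sure the shift will fail, but the risk is credible and points toward false reassurance. The primary measure of removal should be total PrP recovered from undigested beads, quantified against a homogenate dilution series. Digestion should be secondary, with surviving signal at any size compared against uninfected beads. I would first pilot known loads dried onto beads, blotting both the digestion liquid and the bead eluate to establish recovery and band pattern. A blank lane would then mean removal to below a known immunoblot detection limit.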